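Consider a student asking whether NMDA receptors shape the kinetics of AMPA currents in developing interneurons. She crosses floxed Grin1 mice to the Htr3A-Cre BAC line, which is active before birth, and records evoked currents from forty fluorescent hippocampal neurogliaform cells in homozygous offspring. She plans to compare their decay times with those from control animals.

The driver matters here. Whereas Nkx2.1-Cre almost abolishes NMDA current with this allele, Htr3A-Cre does so in roughly one labeled cell in four. About half retain NMDA/AMPA ratios above 1, at three weeks as at one, diluting any group difference. These estimates are tentative, so calibrate each cross. In every cell, divide the isolated NMDA peak at +50 mV by the AMPA peak at −70 mV. Count cells below the matched control minimum as affected, and compare their decay times with those of the remaining labeled cells in the same slices.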